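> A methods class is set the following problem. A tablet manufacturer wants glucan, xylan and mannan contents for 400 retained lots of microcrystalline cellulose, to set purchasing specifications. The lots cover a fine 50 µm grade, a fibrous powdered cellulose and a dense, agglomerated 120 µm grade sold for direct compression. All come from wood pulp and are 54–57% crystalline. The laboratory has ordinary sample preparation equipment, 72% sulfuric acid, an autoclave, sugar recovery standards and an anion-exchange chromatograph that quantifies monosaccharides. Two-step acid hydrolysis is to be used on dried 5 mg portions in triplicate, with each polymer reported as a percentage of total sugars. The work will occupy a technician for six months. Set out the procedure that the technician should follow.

The procedure has to make a difference between lots mean a difference in composition, so consider what else separates these grades. All come from wood pulp, and their crystallinity is nearly identical, so neither explains much difference in digestibility. Sampling only 5 mg might matter for coarse material, but even at 120 µm a portion holds thousands of particles. Sugar destruction in the autoclave is real, but the recovery standards correct for it.

Physical form is harder to dismiss. The first step works only if concentrated acid penetrates and dissolves the cellulose within a fixed time. Fine powder and open fibres offer short paths, whereas dense agglomerates may swell into a gel at the surface and keep undissolved cores. The dilute second step will do little to those cores, and soluble recovery standards cannot reveal them.

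Would reporting percentages of total sugars cancel the loss? It would only if all three polymers were lost equally. Xylan and mannan are generally more readily hydrolysed than crystalline cellulose, so the residue could be enriched in glucan. The dense grade would then appear richer in hemicellulose, with tight triplicates and totals of exactly 100%. I cannot say that this will happen, but it is plausible enough to threaten the specifications.

The technician should therefore grind every lot, of every grade, to the same fine powder, passing the whole subsample through one sieve, and then dry it. Before the main series, a few lots of each grade should be hydrolysed to confirm that anhydro sugar recovery per weighed mass is near complete and equal across grades, with further grinding if it is not.

For each lot, weigh three 5 mg portions, add 50 µL of 72% acid and hold at 30 °C for an hour with mixing. Add 1.4 mL of water to reach about 4% acid, and autoclave at 121 °C for an hour alongside the recovery standards. Dilute, chromatograph and correct for recovery. Multiply glucose and mannose by 0.90 and xylose by 0.88, then report each as a percentage of their sum.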